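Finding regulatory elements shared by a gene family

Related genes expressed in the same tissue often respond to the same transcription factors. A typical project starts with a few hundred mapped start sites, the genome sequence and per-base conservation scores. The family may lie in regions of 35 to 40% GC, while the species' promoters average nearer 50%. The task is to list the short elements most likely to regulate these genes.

The background model largely decides what such a search can find. A model fitted to AT-rich DNA expects many short AT-rich words, so real but modestly enriched sites, such as homeodomain sites, may not survive a search over all possible motifs. A genome-wide promoter model can recover them, but may lose others. Use both for discovery, and control for composition afterwards.

1. Remove recently duplicated genes. Begin with 200 upstream bases before trying 500, as long windows dilute signals.
2. Train one background on a few kilobases around the family's start sites and another on all the species' promoters. Run identical searches under each, add a word enumerator such as Weeder, and pool every candidate. This step matters most.
3. Mask the strongest motif, mask an equal length in controls, and search again. This may expose weaker motifs, but cannot replace the second background.
4. Scan with the candidates and known binding matrices. Loosen a threshold only if the peak near the start site grows with few extra distant matches.
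5. Test position. With k proximal sites and m in an equally long adjacent upstream window, use a one-sided binomial test with k + m trials and probability 0.5.
6. Test enrichment with 10,000 dinucleotide-preserving shuffles. Divide the observed count by the shuffled mean, and take p as the fraction of shuffles reaching the observed count.
7. Test conservation by comparing site bases with other promoter bases in a one-sided rank-sum test.

Correct for the number of motifs and prioritize those passing all three tests. Plot positions before rejecting the rest, since narrow peaks and GC gradients can defeat window comparisons.

Motifs seen only under the generic background remain possible artifacts until tested, and rare or degenerate sites may escape entirely. The supporting evidence is narrow and establishes no best background or Markov order, so check that your settings recover established motifs before trusting a negative result.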